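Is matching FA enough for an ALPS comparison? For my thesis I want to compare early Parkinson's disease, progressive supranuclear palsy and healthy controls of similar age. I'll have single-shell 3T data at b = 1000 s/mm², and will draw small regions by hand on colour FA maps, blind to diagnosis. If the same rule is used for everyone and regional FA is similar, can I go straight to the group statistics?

Not yet. Despite similar FA, ordinary placement reads about 0.1 higher in older controls and early Parkinson's than placement avoiding voxels with λ2/λ3 (middle over smallest eigenvalue) above 1.8. Expect little change in progressive supranuclear palsy, so don't count on the shift cancelling.

Black out those voxels on a duplicate map, draw regions on both, and count black voxels in each group's ordinary regions. Unless there are almost none, report both indices. Treat the masked result as a sensitivity analysis unless multi-fibre modelling finds left–right fibres concentrated in the excluded voxels.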